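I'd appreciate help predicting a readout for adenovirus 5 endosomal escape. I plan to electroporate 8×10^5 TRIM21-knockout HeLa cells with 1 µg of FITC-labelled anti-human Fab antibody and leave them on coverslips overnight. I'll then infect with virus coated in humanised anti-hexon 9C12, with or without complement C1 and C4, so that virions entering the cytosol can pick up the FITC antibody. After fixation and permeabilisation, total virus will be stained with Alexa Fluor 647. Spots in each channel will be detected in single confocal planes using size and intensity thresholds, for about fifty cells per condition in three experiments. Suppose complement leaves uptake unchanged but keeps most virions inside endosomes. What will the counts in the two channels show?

Alexa Fluor 647 counts per cell should be similar in the two conditions, while FITC counts should fall sharply with C1 and C4. The fraction of virus spots that are also FITC-positive will fall accordingly.

The 647 stain is applied after permeabilisation, so it detects virions in both endosomes and cytosol, and uptake is unchanged. The electroporated antibody is in the cytosol and can reach the 9C12 coat only once the endosomal membrane is breached. Without complement, escaping virions concentrate it into bright spots, which persist because TRIM21 is absent. With complement, most virions stay out of its reach.

Some FITC spots could be antibody clumps or background, but both conditions share the same electroporation and thresholds, so these would add a similar baseline to each. They would have to be numerous enough to swamp the escaped virions to hide the drop, and a size and intensity threshold should reject most of the diffuse signal. Clumps will also seldom coincide with a 647 spot. Expect a few residual FITC spots with complement, against many double-positive spots without it.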